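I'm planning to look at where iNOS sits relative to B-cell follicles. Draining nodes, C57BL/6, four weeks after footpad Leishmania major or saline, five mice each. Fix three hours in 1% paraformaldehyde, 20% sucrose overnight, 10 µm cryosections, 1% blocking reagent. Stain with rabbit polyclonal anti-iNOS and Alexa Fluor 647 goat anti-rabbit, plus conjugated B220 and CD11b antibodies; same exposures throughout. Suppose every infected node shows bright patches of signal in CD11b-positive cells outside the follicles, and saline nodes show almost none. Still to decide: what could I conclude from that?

The signal begins as intracellular iNOS protein. Mild fixation should retain it through sucrose, and freezing and sectioning expose it to antibody. Any loss during washing would weaken staining, but would hardly create patches confined to infected nodes.

The antibodies could also bind elsewhere, particularly to Fc receptors or cross-reacting proteins on recruited myeloid cells. Saline nodes contain fewer such cells, so they control for this imperfectly. However, background would have to produce bright, focal staining in all five infected nodes while sparing the resident macrophages and Fc receptor-bearing B cells. That is much less likely than real iNOS, which is strongly induced at this stage in C57BL/6 mice. Rabbit control IgG on an adjacent infected section would cheaply check Fc and secondary binding.

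At imaging, autofluorescence is generally low in the far red, and matched exposures make such a large contrast credible.

The reasonable conclusion is that infection produces clusters of iNOS-expressing, CD11b-positive myeloid cells predominantly outside B-cell follicles at four weeks. The staining locates the enzyme, while nitric oxide output, the precise myeloid subtype and whether these cells contain parasites remain separate questions.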